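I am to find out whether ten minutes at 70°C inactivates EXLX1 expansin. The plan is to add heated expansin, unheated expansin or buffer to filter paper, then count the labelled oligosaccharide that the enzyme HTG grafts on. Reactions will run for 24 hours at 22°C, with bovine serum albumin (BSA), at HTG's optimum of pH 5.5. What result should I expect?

These conditions suit the reporting enzyme, but my question concerns its helper. I can only see a benefit disappear if it was visible to begin with, and a fast reaction doesn't promise that.

In fact, expansin's stimulation of HTG is insignificant at pH 5.5, for reasons unknown. So I expect three similar sets of counts, whatever the heat does. Comparing heated with unheated, I might wrongly call the protein heat-stable.

I'll start at pH 4.5, where stimulation is strongest, and check unheated expansin against buffer there and at 5.5, 6 and 6.8. The largest reproducible ratio, after subtracting inactive-HTG blanks, decides the pH. BSA stays at 0.33 mg/ml, since real stimulation survives it and dead protein might otherwise look helpful. Then I'll validate the test with an unheated dose curve and read the heated sample against that.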